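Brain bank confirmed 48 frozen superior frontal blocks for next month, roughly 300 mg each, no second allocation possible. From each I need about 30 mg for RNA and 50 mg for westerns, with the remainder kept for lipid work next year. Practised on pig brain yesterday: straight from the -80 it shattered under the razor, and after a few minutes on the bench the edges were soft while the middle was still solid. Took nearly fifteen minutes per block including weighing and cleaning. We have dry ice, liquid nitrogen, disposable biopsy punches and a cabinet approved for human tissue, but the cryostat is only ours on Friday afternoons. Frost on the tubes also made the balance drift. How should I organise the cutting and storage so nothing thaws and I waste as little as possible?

I'd cut everything in one handling, in the cryostat at about -20, where tissue softens evenly without thawing. Book four Fridays of twelve blocks, and confirm it's approved for unfixed human tissue.

1. Label and weigh cryotubes at room temperature, then chill them on dry ice.
2. Equilibrate three blocks at a time for 20 to 30 minutes, mixing diagnoses.
3. Take grey matter with a fresh, chilled punch. A 3 mm core, 4 mm long, is about 30 mg. Calibrate on pig brain to skip most weighing, and wipe off frost for spot checks.
4. Return everything to dry ice, then -80, saving crumbs for westerns and sealing the lipid portion tightly, ideally under argon.

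If Fridays fall through, equilibrate in a -20 freezer and punch on a chilled metal plate in the cabinet.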